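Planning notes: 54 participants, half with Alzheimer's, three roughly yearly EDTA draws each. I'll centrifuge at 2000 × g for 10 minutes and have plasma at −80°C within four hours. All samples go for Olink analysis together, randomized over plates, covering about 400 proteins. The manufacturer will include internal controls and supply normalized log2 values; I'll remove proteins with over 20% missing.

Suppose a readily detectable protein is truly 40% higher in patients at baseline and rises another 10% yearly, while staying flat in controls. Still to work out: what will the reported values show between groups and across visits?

Olink reports relative abundance as NPX on a log2 scale, so within the assay's working range a doubling adds about one unit. A 40% excess corresponds to log2(1.4) = 0.49, and each 10% rise adds log2(1.1) = 0.14. A readily detectable protein should pass the missingness filter.

Could normalization erase either difference? It could if plates were separated by diagnosis or visit and then centered on their medians. Here all 162 samples are randomized and run together, so each plate holds a similar mixture, and removing plate offsets preserves the biological contrasts.

Individual values will scatter, and with 27 people per group, statistical significance will depend on that variation. A mixed model with group, time, their interaction and a participant effect will estimate both differences.

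On average, controls should stay flat while patients rise by about 0.14 NPX yearly, sitting roughly 0.49 NPX above controls at baseline, 0.62 at the second visit and 0.76 at the third.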